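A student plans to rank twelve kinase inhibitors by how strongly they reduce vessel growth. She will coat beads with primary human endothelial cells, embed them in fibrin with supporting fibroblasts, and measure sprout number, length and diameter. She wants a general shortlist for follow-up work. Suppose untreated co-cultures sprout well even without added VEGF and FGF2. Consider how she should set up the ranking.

Most people would start by using the cheapest medium that gives good controls.

1. What does that choice leave untested?

It leaves open whether drug responses depend on the factors. Fibrin spheroids from a human pluripotent line form similar networks with or without VEGF and FGF2, but DAPT prevents evident vessels only with them. Conversely, supplementation understates vessel loss with LDN-193189. For bead co-cultures, this is grounds for checking, since they may behave differently.

2. How should she check?

She should test inhibitors with and without the factors, comparing each with vehicle in the same medium and noting rounded cells and sheets separately. If unsupplemented controls fail, she can try the lowest supplementation that supports sprouting as her second condition.

3. When could she use only one medium?

She should first compare several inhibitors, including clearly active ones, in at least three gels per condition and two independent runs. Clear effects that all match would justify economizing for similar drugs. Any difference that recurs means keeping both. Until she has that comparison, she should produce a ranking in each medium.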